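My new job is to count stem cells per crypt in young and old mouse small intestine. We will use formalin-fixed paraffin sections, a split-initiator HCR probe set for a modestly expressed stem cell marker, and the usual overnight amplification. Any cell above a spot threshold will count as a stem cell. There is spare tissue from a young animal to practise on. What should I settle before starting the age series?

Hairpin concentration comes first. The usual 60 nM of each can leave nonspecific spots in paraffin sections overnight, and a few extras would carry a neighbouring cell over my threshold. Dropping to 6 nM is the first remedy to try, though with a modest transcript I have few real spots to spare.

I will take consecutive sections from the practice block and amplify them for 12 to 16 hours at 6 and 60 nM, both with and without probes. That means 0.2 or 2 µL of each 3 µM hairpin per 100 µL. One more section, without hairpins, will show autofluorescence. All get the same quenching and microscope settings. Crypt bases tell me whether real signal survives, and the unprobed sections tell me what appears regardless of probe.

If crypt-base spots thin out on dilution and the 60 nM controls are clean, I keep 60 nM. If 60 nM is dirty and 6 nM too faint, I test 20 nM or a shorter run at 60 nM. If the crypt bases keep their spots and background falls or stays low, the age series goes ahead at 6 nM.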